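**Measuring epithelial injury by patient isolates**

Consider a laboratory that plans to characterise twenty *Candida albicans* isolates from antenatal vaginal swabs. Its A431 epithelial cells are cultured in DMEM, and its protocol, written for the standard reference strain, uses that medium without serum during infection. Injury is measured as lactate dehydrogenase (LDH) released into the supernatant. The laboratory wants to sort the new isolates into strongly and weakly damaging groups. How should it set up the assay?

Begin in buffered RPMI-1640 if the cells tolerate it, and compare it with DMEM before committing the collection. Most vaginal isolates filament in RPMI. In shaken, serum-free DMEM they can still be yeasts or short germ tubes after a day, when the reference has formed hyphae. An inherited protocol may thus pass its positive control and miss the isolates, although the evidence for such failures is anecdotal.

Seed 96-well plates at 5 × 10⁴ cells per well, grow to confluence and starve of serum overnight. Add one yeast per 100 epithelial cells in serum-free, phenol red-free RPMI, and assay LDH 24 hours later. Typical isolates cause around a tenth to a third as much damage as the reference.

For the comparison, incubate the reference and four to six isolates on cells under CO₂ in both serum-free media, at 1:100 and one higher dose. Each medium needs uninfected and full-lysis controls. Check morphology at 4 and 24 hours. Retain DMEM when both media yield clear signals in a similar order, and adopt RPMI when it alone reveals damage by the isolates.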